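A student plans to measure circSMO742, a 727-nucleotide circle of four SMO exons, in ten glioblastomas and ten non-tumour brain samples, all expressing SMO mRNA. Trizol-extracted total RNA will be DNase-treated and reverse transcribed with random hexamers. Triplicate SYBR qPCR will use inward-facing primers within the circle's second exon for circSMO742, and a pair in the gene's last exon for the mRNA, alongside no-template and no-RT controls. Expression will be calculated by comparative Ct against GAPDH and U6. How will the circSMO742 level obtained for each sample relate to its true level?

At first sight, the assay should report circSMO742, since the primers lie within the circle, random hexamers can copy RNA without a poly(A) tail, and the controls would reveal contaminating DNA.

However, the circle's second exon is also part of linear SMO mRNA. Inward-facing primers amplify the same product from both, and nothing in this preparation removes the linear form. This would matter little if circles greatly outnumbered the mRNA, but every sample expresses the mRNA, and most circles are less abundant than their linear counterparts. If the mRNA were nine times as abundant, for example, the circle would be overestimated roughly tenfold. Melt curves and both negative controls would look normal. Subtracting the last-exon signal would be unreliable because the two regions are copied with different efficiencies.

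The obvious reading therefore fails. Each value will represent circular plus linear SMO, overstating circSMO742 by a factor that varies between samples. Measuring the circle requires outward-facing primers that amplify across the back-splice junction, validated by sequencing and RNase R resistance.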